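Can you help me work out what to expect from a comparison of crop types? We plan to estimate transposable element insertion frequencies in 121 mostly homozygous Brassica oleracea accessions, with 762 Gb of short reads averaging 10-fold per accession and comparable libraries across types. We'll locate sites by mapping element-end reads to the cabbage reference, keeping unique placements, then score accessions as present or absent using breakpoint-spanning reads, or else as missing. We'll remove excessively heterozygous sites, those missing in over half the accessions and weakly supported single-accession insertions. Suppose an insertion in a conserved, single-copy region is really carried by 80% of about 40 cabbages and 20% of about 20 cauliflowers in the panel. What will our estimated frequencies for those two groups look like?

Let's follow the insertion from genome to frequency. We have about 6.3 Gb per accession, and in a homozygous line all of that tenfold coverage samples one allele. Reads wholly inside the element get left behind, as do those barely crossing its edge, leaving roughly five to eight useful reads per junction.

Could we lose carriers at mapping, particularly cauliflowers against a cabbage reference? That would need divergent, missing or duplicated flanks, and ours are conserved and single-copy. With about 36 carriers, discovering the site is practically assured.

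Next we score it. Carriers offer two junctions and noncarriers one empty site, so absences could go missing slightly more often. Even losing 10% of noncarriers and no carriers would only move 80% to 82% and 20% to 22%, and we expect smaller losses at this depth. A common, homozygous, well-covered insertion then passes all three filters.

So we should recover about 80% in cabbages and 20% in cauliflowers, or roughly 32 of 40 and 4 of 20, dividing by called accessions. A missing call or two could shift the cauliflower estimate by several points, but the gap of about 60 points will remain clear.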